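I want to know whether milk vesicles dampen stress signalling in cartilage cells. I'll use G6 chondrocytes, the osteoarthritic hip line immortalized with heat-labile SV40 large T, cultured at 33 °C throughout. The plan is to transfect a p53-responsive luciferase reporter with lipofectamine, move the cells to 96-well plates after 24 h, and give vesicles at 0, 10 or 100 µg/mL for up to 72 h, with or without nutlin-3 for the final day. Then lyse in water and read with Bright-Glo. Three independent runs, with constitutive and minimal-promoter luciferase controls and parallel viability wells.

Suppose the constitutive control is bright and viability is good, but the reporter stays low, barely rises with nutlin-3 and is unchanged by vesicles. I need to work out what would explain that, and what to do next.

Let's ask what our controls share with the reporter. The bright constitutive signal shows that transfection, water lysis and Bright-Glo work, and viability argues against toxicity. Neither control needs functional p53, though.

At 33 °C, heat-labile large T is active. It binds p53 and blocks its transcriptional activity, which helps keep these cells dividing. Nutlin-3 frees p53 from MDM2 but does not release it from large T, so the weak induction is what we would expect.

We might hope that large T cancels out because every well contains it. However, it holds treated and untreated wells near the floor, leaving almost no response for vesicles to dampen. A faulty reporter or inactive nutlin could look similar, but we need neither to explain this.

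Most likely, then, large T has disabled our readout, and the vesicle result is uninformative. We should shift cells to about 39 °C for a few days, keep all comparisons at that temperature, and confirm large T loss and nutlin induction of the reporter and p21. The shift itself releases p53 and arrests growth, so we must check for remaining dynamic range. Primary chondrocytes are the cleaner test, and would also verify the reporter and nutlin.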